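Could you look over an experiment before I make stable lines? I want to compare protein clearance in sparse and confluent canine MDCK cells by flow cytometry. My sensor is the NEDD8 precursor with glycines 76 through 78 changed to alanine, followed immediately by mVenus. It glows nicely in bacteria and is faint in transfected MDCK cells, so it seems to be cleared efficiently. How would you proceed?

I would put a spacer in first. NEDD8 placed directly ahead of EGFP is almost nonfluorescent in mammalian cells despite being bright in bacteria. Your sensor may likewise stay faint however much accumulates. The remedy is not established for mVenus or canine cells, so test it as follows.

1. Keep the alanines and build two versions with different eight-residue spacers. A lysine in the spacer is acceptable.
2. Express each in MDCK cells, with a proven destabilized mVenus in parallel. Give half of each culture 10 µM MLN7243 for two to three hours to inhibit ubiquitin E1.
3. Split every sample between cytometry and one anti-GFP blot exposed within its linear range. Expect the fusion near 36 kDa. Free fluorophore, near 28 kDa, can supply misleading signal.
4. Calculate brightness as (treated − untreated mean fluorescence)/(treated − untreated band intensity). Reject designs severalfold dimmer than the control.
5. Verify rapid loss by blotting a cycloheximide chase.

Make your lines with a version that passes, and confirm by blot if density appears to have no effect.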